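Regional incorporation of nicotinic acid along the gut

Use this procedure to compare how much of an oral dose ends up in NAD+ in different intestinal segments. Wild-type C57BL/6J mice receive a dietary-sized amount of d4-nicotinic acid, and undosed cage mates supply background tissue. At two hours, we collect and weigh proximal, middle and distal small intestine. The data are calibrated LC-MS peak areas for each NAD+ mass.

1. Sum the deuterated forms of NAD+ in each segment, taking particular care to include M+3. Redox cycling strips one deuterium from the ring, so most incorporated tracer appears there.
2. Accept that sum as your measure of incorporation. Counting label can fail when NAD synthetase is blocked and a large dose builds up nicotinic acid riboside, whose ring BST1 can replace with unlabeled nicotinamide. These animals are wild type and receive a small dose. Their Preiss–Handler pathway is open and delivers the ring to NAD+, so the ordinary reading applies.
3. Correct for naturally occurring heavy isotopes, and inspect the undosed tissue for interfering peaks. Both matter because a small tracer signal sits beside a large existing pool.
4. Express the corrected amount as nmol per gram, so that larger pieces of intestine do not appear more active.
5. Compare segments within each mouse and give confidence intervals for the paired differences, since dose delivery varies between animals. Report the segment with the most labeled NAD+ per gram as having the greatest net incorporation at two hours.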